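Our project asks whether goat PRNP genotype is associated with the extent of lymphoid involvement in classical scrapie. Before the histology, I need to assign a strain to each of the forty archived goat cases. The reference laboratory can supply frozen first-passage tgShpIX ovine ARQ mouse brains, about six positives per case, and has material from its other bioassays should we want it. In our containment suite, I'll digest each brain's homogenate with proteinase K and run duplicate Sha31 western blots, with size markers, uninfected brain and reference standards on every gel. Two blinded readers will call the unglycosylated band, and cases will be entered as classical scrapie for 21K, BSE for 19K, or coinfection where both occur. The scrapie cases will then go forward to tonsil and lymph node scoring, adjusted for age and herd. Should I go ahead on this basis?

The blots themselves should be sound. Duplicates, markers and standards on every gel ought to resolve a two-kilodalton difference, uninfected brain checks digestion, and blinding limits wishful reading. Six positive mice per case also give me reasonable protection against one odd sample. None of that establishes that a band in a mouse identifies what infected the goat.

A 19K band is compatible with BSE, but CH1641-like scrapie produces it too. A classical scrapie isolate may also contain a minor 19K component that is favoured on passage into ovine ARQ mice, so one goat could yield 21K in some animals and 19K in others without any BSE. Sha31 detects all of these, and band position would not separate them. Adding an N-terminal antibody such as 12B2 would not settle it either, since both BSE and CH1641-like material largely lose that epitope. I cannot predict how many cases will behave this way, but BSE is so rare in goats that scrapie would be the likelier explanation for a low band.

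That error would reach my main question. I would report false BSE or coinfection and discard real scrapie cases. If the low band tracks goat genotype or lymphoid spread, the exclusions could distort the association, and adjusting for age and herd would not repair it.

The laboratory's other bioassays offer a way out, because BSE keeps a characteristic signature across hosts. Efficient transmission to conventional mice, with the typical incubation period and lesion profile, would be much more telling than band size alone.

I will run the blots but record 21K, 19K or mixed as phenotypes only. For every case showing 19K, I will request the other bioassay results and material, and have the reference laboratory compare them with BSE and CH1641 controls before assigning a strain. Cases will leave the scrapie series only if that comparison supports exclusion.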